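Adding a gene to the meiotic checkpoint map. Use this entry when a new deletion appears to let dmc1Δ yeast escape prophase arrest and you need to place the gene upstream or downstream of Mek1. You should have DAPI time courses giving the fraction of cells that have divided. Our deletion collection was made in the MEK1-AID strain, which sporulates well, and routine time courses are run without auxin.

The natural first move is to assay Mek1 activity in the new double mutant. That could end up mapping the tag's effect. Even without TIR1, a degron can leave about tenfold less protein, enough for normal meiosis but perhaps too little for arrest. This magnitude comes from a single protein, and many tags do nothing.

1. Sporulate tagged dmc1Δ and the untagged double mutant first, because they reveal whether either change suffices.
2. Blot stage-matched tagged and untagged cells with anti-Mek1, which detects both forms.
3. Score wild type, each single and the double in both backgrounds, since a common tag can affect genotypes unequally.
4. Subtract the dmc1Δ divided fraction from the double's within each background to isolate the deletion's contribution. Use independent cultures for error bars.
5. If the tag permits escape, restore normal Mek1 levels. Arrest should return if dosage is responsible.
6. Order the gene using untagged strains if escape persists there. Record escape needing both changes as a joint effect, since it cannot support a simple arrow.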